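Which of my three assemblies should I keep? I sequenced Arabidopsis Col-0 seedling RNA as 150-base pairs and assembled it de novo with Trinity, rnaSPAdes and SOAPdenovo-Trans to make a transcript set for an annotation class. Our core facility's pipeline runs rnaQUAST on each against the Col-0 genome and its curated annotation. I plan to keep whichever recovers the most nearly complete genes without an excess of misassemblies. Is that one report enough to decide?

Yes, your plan is sound.

A single evaluation becomes risky when there is no genome and quality has to be inferred from how well the contigs account for the reads. RSEM-EVAL then tends to reward completeness, letting heavy duplication and false joins through despite its size penalty. TransRate tends to reward correct, lean assemblies even when they are fragmented. The two can order assemblers almost oppositely, so adopting either largely fixes the outcome. People in that position should run both and resolve conflicts with separate measures of full-length recovery and redundancy. Experience is mixed between labs, and the scores do sometimes agree, so compare them yourself if you ever work without a genome.

Your contigs, however, are being aligned to a well-annotated genome of the very accession you sequenced. Recovery, duplication and misassembly are measured directly, and no read-based score is weighing them for you. Go ahead in the normal way.

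1. Confirm that all three assemblies have the same minimum contig length, such as 200 bases, so that their counts are comparable.
2. Make sure the annotation matches the genome release, because mismatched coordinates distort gene recovery.
3. Have the facility run rnaQUAST on all three with the same settings.
4. Compare the numbers of 95%-assembled genes. These reflect recovery by a single contig, whereas the "covered" figures pool contigs and can hide fragmentation.
5. Read the misassembly counts and duplication ratios in the same report. If two candidates recover similar numbers of genes, take the cleaner one.
6. Record the software versions, settings and figures behind your choice.

Do not expect any candidate to recover every annotated gene, since seedlings do not express them all. You have no need to add either read-based score before handing the winner to your class.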